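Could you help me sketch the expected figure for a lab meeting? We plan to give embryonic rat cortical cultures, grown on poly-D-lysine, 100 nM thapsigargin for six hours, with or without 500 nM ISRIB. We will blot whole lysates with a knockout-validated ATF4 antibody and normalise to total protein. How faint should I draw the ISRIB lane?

ATF4 antibodies often raise doubts, but your knockout validation covers that.

Your question does assume that a drug's effect carries over between cell types. Yet an inhibitor can reverse a whole response in one cell and only part of it in another. The faint lane comes from lines such as HEK293, and expecting it in neurons could lead you to discard a good stock.

Draw a nearly full band, and mark it provisional. Under your conditions, ISRIB can leave neuronal ATF4 almost untouched while partly restoring protein synthesis. The reason is unknown, and other labs' findings are mixed, so check it in your cultures.

Add a lane with thapsigargin plus the PERK inhibitor GSK2606414 at 2 µM, which should be faint, and try your ISRIB on stressed HEK293 cells the same day. Then reserve a panel for translation in single neurons, labelled at five hours with 50 µM homopropargylglycine for 30 minutes in methionine-free medium, with a cycloheximide control.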